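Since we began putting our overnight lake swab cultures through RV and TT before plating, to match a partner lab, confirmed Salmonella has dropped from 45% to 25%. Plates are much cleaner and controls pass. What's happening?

Most likely, RV and TT are suppressing some of your Salmonella along with the background. Both can fail on the same sample while the overnight culture still holds culturable Salmonella, possibly because cells stressed in lake water tolerate selection poorly. Strains also vary in their tolerance of selective agents and high temperatures, so a healthy control can pass while lake strains drop out.

Your conditions may also be harsher than intended. Check that RV is at 41.5°C with 0.1 mL culture per 10 mL, and try TT at 35 to 37°C with 1 mL per 10 mL, checking the iodine dose. The other possibility is a seasonal decline that coincided with the switch.

To find out, split your next 30 to 40 overnight cultures three ways, plating directly, after RV and after TT on the same agar with the same confirmation. An excess of samples positive only by direct plating implicates the broths, while equally low rates suggest the lake has changed. For a quicker clue, put a few isolates from before the switch through each broth at 10 to 100 CFU beside your control. Good growth won't clear the broths, though, since regrown isolates are no longer stressed.

Meanwhile, restore direct plating alongside the broths and record each route separately. Count a confirmed isolate from any route as positive, and score "not detected" only when all three are negative. That gives your partner lab comparable numbers without costing you positives. Flag results since the switch as probable underestimates. Serogroup isolates from each route too, since the broths may be changing which types you recover.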